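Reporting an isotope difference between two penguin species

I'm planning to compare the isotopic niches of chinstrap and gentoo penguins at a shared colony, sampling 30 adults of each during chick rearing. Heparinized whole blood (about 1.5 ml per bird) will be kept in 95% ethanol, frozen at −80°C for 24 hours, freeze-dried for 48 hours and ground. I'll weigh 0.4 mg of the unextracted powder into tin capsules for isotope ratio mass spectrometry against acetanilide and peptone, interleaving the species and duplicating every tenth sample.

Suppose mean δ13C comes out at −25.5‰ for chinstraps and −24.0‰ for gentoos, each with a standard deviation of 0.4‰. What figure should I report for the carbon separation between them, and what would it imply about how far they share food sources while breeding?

Your means differ by 1.5‰, so the question is whether anything other than feeding could produce that gap. Lipid is one candidate, since you aren't extracting it and it is roughly 6‰ lighter than protein. To explain the whole difference, though, lipid's share of blood carbon would have to be about 25 percentage points higher in chinstraps. Bird whole blood is overwhelmingly protein, with lipid making up only a few percent of dry mass, so a plausible species difference would contribute roughly 0.1–0.2‰ at most. The C:N ratios from your run will show this if both species sit near or below 3.5, and I see no need for extraction.

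Ethanol storage and heparin could also shift the values slightly. However, freeze-drying removes the ethanol, heparin adds very little carbon, and both species receive the same treatment, so any small offset should largely cancel in the difference.

I would report gentoos as 1.5‰ higher in δ13C than chinstraps, with a standard error of 0.10‰ and a 95% confidence interval of about 1.3–1.7‰. That is nearly four within-species standard deviations, so their carbon distributions barely overlap. It indicates that they drew on different prey mixtures or foraging habitats over the preceding few weeks, consistent with gentoos feeding more inshore or near the bottom and chinstraps more offshore. It does not translate into a percentage of shared diet, since both could eat plenty of krill while taking it in different places or supplementing it differently. Your δ15N values and local prey samples would help separate those possibilities.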